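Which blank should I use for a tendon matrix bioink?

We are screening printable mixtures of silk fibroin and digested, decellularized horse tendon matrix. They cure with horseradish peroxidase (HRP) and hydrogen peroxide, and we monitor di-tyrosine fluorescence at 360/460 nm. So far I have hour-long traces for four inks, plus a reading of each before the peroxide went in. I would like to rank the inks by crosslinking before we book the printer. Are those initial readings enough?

Run tendon matrix by itself with both HRP and peroxide, and if its signal dips, zero it at the bottom. The reaction can lower the matrix's background fluorescence for around ten minutes, with a larger loss at higher peroxide doses. Your initial readings miss this, as would a peroxide-free blank. Inks with different matrix contents could lose different amounts, which could upset your ranking.

On the next plate, include every ink, silk alone, and matrix alone at each concentration used, keeping both reagent doses the same throughout. Also include matrix without HRP to follow drift. Take readings right before and right after adding peroxide, then no more than five minutes apart. The earlier reading is F(0), unless the addition appreciably dilutes the well, in which case use the later one.

For silk and inks, subtract each well's F(0), giving S(t) and B(t). For matrix alone, locate tmin, the time when the averaged trace is lowest, separately for each batch and concentration. From then on, each well's gain is E(t) = F(t) − F(tmin). Record its loss, D = F(0) − F(tmin), as a separate number. Any crosslinking before tmin stays unresolved.

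Now overlay each ink's B(t) on S(t) + E(t). They need not match. Silk might soften the background loss or form extra bonds with the matrix, and this assay cannot separate the two. For the same reason, do not treat ink minus matrix as the silk's contribution.

Rank the plateaus, then see whether adding an ink's D changes its place. If two inks swap, leave their order undecided. This is only a rough check, because the loss within a mixture is unknown.

This behavior has been characterized in very little material, so tendon may differ. A peroxide series on matrix alone, with and without HRP, will show whether the reaction drives a dip. If none appears, your initial readings are adequate. Either way, confirm that each ink gels before printing, since rising fluorescence does not guarantee it.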